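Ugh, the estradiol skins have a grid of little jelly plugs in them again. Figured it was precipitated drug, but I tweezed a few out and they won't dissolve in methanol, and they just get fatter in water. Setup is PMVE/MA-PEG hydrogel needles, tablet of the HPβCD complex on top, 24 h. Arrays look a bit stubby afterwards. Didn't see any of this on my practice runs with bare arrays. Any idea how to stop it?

Those plugs are almost certainly your needle tips. Crosslinked hydrogel swells in water and won't dissolve in methanol, and the grid and stubby arrays fit. I'd suspect these, in order:

1. The tablet is weakening the gel. PMVE/MA-PEG needles can shed their tips under HPβCD-rich tablets by 24 h, even if they're strong when dry, though the mechanism is uncertain. Your estradiol needs the solubiliser, so switch to PVA/PVP, which tolerates it better. Cast an aqueous blend of 15% PVA (85 to 124 kDa), 10% PVP (58 kDa) and 1.5% citric acid by weight, dry it, then cure at 130 °C for 3 h.

2. The tablet adds mechanical strain. Insert the array first, set the tablet on gently and keep any weight light. At the end, remove the residue, hold the skin flat and lift slowly along the needle axis.

3. This batch is undercured, if your practice arrays came from another. Compare their 24 h swelling in PBS, and check that the cure really reached the usual 80 °C for 24 h.

To separate these, run one batch on skin offcuts for 24 h: bare, with a drug-free HPβCD tablet, and with a matching glucose tablet, which dissolves but forms no inclusion complexes. Add PVA/PVP arrays under your real tablet. Inspect arrays and skin under a dissecting microscope before wiping, and count missing tips. Loss only with HPβCD points to incompatibility, while loss under glucose too points to swelling or loading. If bare ones also fail, suspect the batch or a difference from your practice conditions, such as time in the skin. Choose a gel that comes out whole, then compare permeation.

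If you must keep PMVE/MA-PEG, try minimal wetting (around 10 µL), trimming excess cyclodextrin, curing longer, reducing any sodium carbonate or removing the arrays earlier. None is a sure fix, and each may cost some delivery.

Treat skin estradiol figures from the affected runs as possible overestimates, since the plugs may hold drug. Next time, pick out any plugs and extract them separately, swelling them in water before adding methanol.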